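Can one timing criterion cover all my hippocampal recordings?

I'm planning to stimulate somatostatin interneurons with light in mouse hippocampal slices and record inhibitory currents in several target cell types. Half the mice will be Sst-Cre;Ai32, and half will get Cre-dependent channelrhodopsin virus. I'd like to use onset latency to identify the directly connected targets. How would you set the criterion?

Best answer: Set it separately for each expression route, using a known direct target under matching conditions. Striatal dopamine axon currents start later with Ai32 than with virus, which can mimic an extra synapse. That isn't established for your pathway, so check it. Record the known connection in several mice per route with identical strong flashes. Compare per-cell mean latency and jitter separately, watching for drift, since low jitter can hide a constant lag. Pool only if confidence intervals exclude differences that would change your classification. Otherwise, keep two criteria.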